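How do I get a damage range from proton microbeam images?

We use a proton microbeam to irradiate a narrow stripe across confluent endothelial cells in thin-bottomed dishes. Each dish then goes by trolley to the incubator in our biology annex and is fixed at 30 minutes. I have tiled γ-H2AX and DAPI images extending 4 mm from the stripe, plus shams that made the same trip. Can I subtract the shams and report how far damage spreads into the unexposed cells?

Best answer: The trolley ride falls between irradiation and fixation, so your images probably underestimate the undisturbed response.

You might expect sloshing to deliver more signal to distant cells. However, confluent cells appear to regenerate it through ATP release, IP3 and calcium, using hemichannels and gap junctions. This relay starts within minutes and is not bounded by the diffusion distance √(2Dt). Movement likely dilutes the messengers just above the cells, reducing damage even millimetres away. Your shams had no radiation-induced signal to lose, so subtracting them cannot restore it.

1. Add any drugs beforehand. Keep dishes warm and motionless at the beamline until fixation, with no medium change.
2. Send a parallel set on the trolley. Give each set its own shams and fix both at the same time after exposure.
3. Locate the stripe with radiosensitive film under the dish, provided your beam can expose both film and cells. Set the border at two thirds of maximum intensity, and confirm that a dose at the film's detection limit causes no response.
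4. For each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage. Check your scoring against high-magnification foci measurements.
5. Over a band chosen beforehand, such as 1.5–3 mm, calculate handling bias as stationary excess minus moved excess. Keep absolute values alongside any border-normalised profiles.
6. Repeat across doses and times, since damage may peak hours later and need not rise with dose.
7. Test the relay with hemichannel or purinergic blockers. These also reach irradiated cells, so isolate bystander signalling by electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside the stripe, with vehicle controls.

Evidence for the movement effect is thin, and dilution is an inference. It may not extend to sparse cultures, other cells or later times, and there is no general correction factor. Until you have your own comparison, label the current profile a probable underestimate.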